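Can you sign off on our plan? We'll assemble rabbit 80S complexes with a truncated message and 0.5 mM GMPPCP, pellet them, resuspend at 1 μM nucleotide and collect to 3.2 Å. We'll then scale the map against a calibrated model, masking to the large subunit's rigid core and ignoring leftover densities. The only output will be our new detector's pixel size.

Subunit rotation often troubles such fits, but your mask takes care of it.

You do have an emptied site and a once-concentrated additive, a combination that may leave a small molecule bound long after dilution. Here GMPPCP could remain at the vacant mRNA entry latch, where someone consulting yeast structures might mistake it for part of a factor.

For that to mislead, though, the answer must depend on what the density is called. Yours depends on distances across the large subunit. The latch is on the small subunit, outside the mask, and you will get the same scale whether or not it holds a nucleotide.

Run it as written. Vary the voxel size, find the best correlation with the reference core, and adopt that value.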